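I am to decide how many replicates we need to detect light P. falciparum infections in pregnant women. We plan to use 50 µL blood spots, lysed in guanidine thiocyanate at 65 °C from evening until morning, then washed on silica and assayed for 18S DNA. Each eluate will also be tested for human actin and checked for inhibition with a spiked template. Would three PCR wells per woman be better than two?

The obvious worry is haem inhibiting the PCR, but the spiked template will reveal that.

What holds my attention is that one step runs for a very long time, apparently on the assumption that more treatment means more product. Preparations often improve up to a point and then deteriorate, as unwanted effects catch up. I remember that centrifuging blood removes platelets that inflate a plasma lipid reading, yet longer, harder spins nudge it back up, possibly because squeezed red cells leak.

Our version of the hard spin is the night at 65 °C. Nobody knows why, but it can leave sparse parasite DNA undetectable while yielding more human DNA. Extra wells cannot restore missing template. I would get three agreeing negatives and a healthy actin curve from an infected woman, and trust them all the more for agreeing.

So I must fix the lysis before counting wells. I will limit it to one hour and purify immediately, leaving late arrivals dry until the next day. Every batch will carry a blank and a low-density positive, since actin cannot vouch for the parasite. Then I will extract dilute parasite spots by that method and choose two wells or three from how often 18S is detected.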